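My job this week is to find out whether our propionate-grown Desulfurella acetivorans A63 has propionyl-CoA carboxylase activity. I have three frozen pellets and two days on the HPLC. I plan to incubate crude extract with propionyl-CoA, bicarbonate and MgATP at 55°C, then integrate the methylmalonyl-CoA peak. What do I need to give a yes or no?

A clear peak that depends on substrate would give me my yes. A no is harder, because this extract can show little thioester while still yielding labeled free methylmalonate from [¹³C]bicarbonate. The evidence is slim, and I can't say whether the product hydrolyzes or the enzyme is just weak. Either way, my CoA trace won't show free acid.

So I need to know whether product would survive in my tubes. I'll leave out propionyl-CoA, add about 0.1 mM methylmalonyl-CoA, and hold the mix at 55°C with and without extract. After cold quenches at 0, 1, 5 and 10 minutes, I'll measure methylmalonyl-CoA, succinyl-CoA and free CoA. Matching losses would indicate chemical breakdown, while extra loss with extract means identifying the products.

If the spike lasts and my reaction is linear with time and protein, HPLC will do. If it turns mostly into succinyl-CoA or succinate, I'll measure those. If it hydrolyzes or I lack sensitivity, I'll try GC-MS for labeled methylmalonate, though that isn't proven better. The first pellet goes to the recovery check.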